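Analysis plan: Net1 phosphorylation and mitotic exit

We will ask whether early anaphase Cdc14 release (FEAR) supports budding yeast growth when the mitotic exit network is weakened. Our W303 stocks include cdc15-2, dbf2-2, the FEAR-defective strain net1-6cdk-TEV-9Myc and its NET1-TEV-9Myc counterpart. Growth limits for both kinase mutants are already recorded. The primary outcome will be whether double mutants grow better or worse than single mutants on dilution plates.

Crossing the existing strains, with NET1-TEV-9Myc as the control, would be quickest, but could give the opposite answer from the substitutions alone. Tagged net1-6cdk reportedly worsens both kinase mutants, whereas untagged net1-6cdk suppresses them. The control cannot reveal an effect that needs both tag and substitutions.

We will therefore build the untagged allele before crossing. We will amplify the substituted region without the tag, install it at native NET1 by delitto perfetto, and sequence the entire gene to confirm all six sites and the native stop codon. We will check that Cdc14 remains nucleolar as spindles start elongating.

Spores from each cross will be germinated at 23°C and genotyped. Several independent doubles will be spotted in tenfold dilutions beside single-mutant siblings, at temperatures spanning each growth limit. Poorer growth will count as enhancement and better growth as suppression, although suppression would not prove that FEAR inhibits the network.

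The tag effect rests partly on unpublished observations, so we will investigate any conflict with earlier work using both NET1 alleles, each with and without the tag.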